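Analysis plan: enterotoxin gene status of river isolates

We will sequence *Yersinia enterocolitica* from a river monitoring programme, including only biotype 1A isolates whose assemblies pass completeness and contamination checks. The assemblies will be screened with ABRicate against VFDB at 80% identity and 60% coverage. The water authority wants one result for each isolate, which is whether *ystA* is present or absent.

We will take the calls directly from the screen.

Negatives from this screen need extra work when the target is *ail*. At these thresholds, with one VFDB version, it misses that gene across whole collections of biotype 2/3, 4 and 5 carriers while still reporting other virulence genes. An *ail* survey would therefore require annotation and gene extraction, or evidence that the pipeline detects confirmed carriers of the surveyed lineages.

Our only target is *ystA*, which the same screen consistently finds in *Y. enterocolitica* that carry it. The quality checks guard against losing a gene to an incomplete assembly, and negatives will agree with the biology, since biotype 1A typically lacks *ystA*.

We will run ABRicate as specified, confirm that every assembly was processed, and record identity and coverage for any hit. The report will state the software version, the database version and both thresholds. Isolates with a strong, full-length hit will be reported as carrying *ystA*, and those with no hit will be reported as lacking it.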